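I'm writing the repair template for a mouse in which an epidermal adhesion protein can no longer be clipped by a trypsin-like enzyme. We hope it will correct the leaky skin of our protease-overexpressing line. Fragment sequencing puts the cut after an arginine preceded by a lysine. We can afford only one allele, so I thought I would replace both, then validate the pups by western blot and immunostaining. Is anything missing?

Nothing in your mapping shows that the lysine is used as a cut site. Keep it, and spend your one allele on changing the arginine to glutamine. That alone may remove most excess cleavage, whereas replacing both risks a null-like mouse with a barrier defect of its own. Normal bands, staining and even dimerization would not exclude this.

Breed homozygotes without the protease transgene, and compare survival, skin histology and water loss with wild type and with knockouts of the substrate and of the protease. If they resemble the substrate knockout, the line cannot test rescue. If they resemble the protease knockout, normal clipping is probably needed.

Next, cross in the transgene and measure the ratio of cut to intact protein in skin. Reconsider the lysine only if substantial cutting remains there. Assess rescue before any defects of the allele itself emerge.

Support for this design comes from just one protein, so let those animal comparisons tell you whether it holds for yours.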